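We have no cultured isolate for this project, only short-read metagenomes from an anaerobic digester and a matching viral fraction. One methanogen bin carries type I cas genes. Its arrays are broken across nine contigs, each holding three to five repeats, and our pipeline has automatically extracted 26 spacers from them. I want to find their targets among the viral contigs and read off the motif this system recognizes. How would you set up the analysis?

Begin by testing the spacer edges. A fragmented assembly gives the finder few repeat copies per contig, just as a naturally short array does, and one divergent copy may shorten the called repeat. The missing piece then lands in the spacers. A piece k bases long costs true targets around 0.75k mismatches and, on the 5′ side, swallows the PAM's position.

Sort the contigs by repeat family and set their direction from transcripts or a characterized relative. Pool the unique spacers, anchor them at each end in turn, and plot the commonest base's share by position. A plateau near 100 percent across several terminal positions points to repeat sequence. Transfer it to the repeats, including the outermost ones, and check that internal copies agree. If there is no plateau and the repeats are complete, change nothing.

Next, search the viral contigs with arrays masked, count mismatches across whole spacers, and plot ten bases on each side of nonredundant targets. Expect a motif touching the 5′ end, supported by several spacers. It stays tentative without an interference assay.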